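When colitis is induced by transferring CD25-depleted whole splenocytes into Rag2-deficient mice, doubling the dose from 20 to 40 million cells prevents disease. The lower dose causes severe colitis, whereas mice given the higher dose gain weight and keep normal colons. Expecting more cells to give at least as much disease misleads here, because absolute numbers change the outcome even when cell proportions are identical.

**Why does the larger dose protect?**

Protection requires three things together: a large conventional CD4 T cell pool, B cells, and the CD25−Foxp3+ regulatory T cells (Tregs) that escape depletion. With the other two present, about 6 million conventional cells are enough, whereas 2–3 million are not.

Protected mice accumulate more Tregs converted from conventional cells, which is a possible cause of protection. Alternatively, competition among T cells and restraint by B cells may limit effector expansion. The dosing advice holds either way.

**What should I transfer to get colitis?**

Give 20 million CD25-depleted splenocytes intravenously, containing about 3 million CD4+CD25− cells. This dose kills most recipients in four to five weeks, so monitor closely and set humane endpoints.

If you need the higher T cell dose, remove B cells. Give either 20 million splenocytes, counted after depleting both CD25+ and B220+ cells, or 6 million enriched CD4+CD25− cells.

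**When should I run a pilot?**

Run one before raising the dose with B cells present. From one preparation, compare the higher dose with 20 million cells in matched recipients. Score colons blind on day 28, or earlier at humane endpoints, because weight gain can hide severe colitis. This detects the reversal, not its cause.

If the higher dose gives less colitis, use the lower dose or remove B cells. If it gives definite colitis, at least as severe, use it. If neither causes disease, check depletion and microbiota, and try fewer cells.

**How far does this hold?**

The reversal is established in specific pathogen-free, C57BL/6-background Rag2-deficient mice. The threshold is uncertain and may shift with strain or microbiota, so confirm colitis histologically at intermediate doses or in other hosts.

**When is the usual expectation right?**

Purified, Treg-depleted CD4 cells given alone still cause colitis at 6 million cells. Sorted free of Foxp3+ cells, that dose causes disease even alongside B cells, although most recipients then die before four weeks. If your preparation retains both B cells and residual Foxp3+ cells, stay at 20 million splenocytes, and remove B cells before raising the T cell dose.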